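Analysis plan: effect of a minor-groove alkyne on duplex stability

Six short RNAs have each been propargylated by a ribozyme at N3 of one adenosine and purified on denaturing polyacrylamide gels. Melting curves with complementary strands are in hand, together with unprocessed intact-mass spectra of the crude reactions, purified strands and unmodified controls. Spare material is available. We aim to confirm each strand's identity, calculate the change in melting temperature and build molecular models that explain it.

The natural first move is to accept strands at parent +38.02 Da and model an intact adenine bearing a propargyl group. That would reject properly labelled strands and attribute their melting behaviour to the wrong base. N3 alkylation exposes C2 to water, the ring opens, and the formamide loses its formyl group. After gel purification, conversion to an aminoimidazole appears essentially complete. We will therefore establish what was melted before modelling it.

1. For each strand, we will calculate parent +38.02 Da (ring intact), +56.03 Da (formamide) and +28.03 Da (deformylated). **The expected shift for purified strands is +28.03 Da.** Stopping at the formamide would put the target 28 Da too high.

2. We will search every spectrum for all three. A crude +38 peak that becomes +28 after purification will be read as ring opening with deformylation, and will not be annotated as dimethylation or alkyne damage.

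3. We will test a portion by copper-catalysed click with biotin azide. The deformylated product should give a gel shift.

4. Ambiguous strands will be digested for positive-mode LC-MS, extracting m/z 296.13, 324.13 and 306.12 for the deformylated, formamide and intact nucleosides. UV will not decide identity, since the product seems to absorb poorly at 260 nm and can run with guanosine. Persistent 306.12 will be compared by retention time with N1, N6 and 2′-O standards.

5. We will subtract each control's melting temperature from that of its modified duplex. For strands confirmed at +28, the difference will be reported and modelled as the effect of a propargyl aminoimidazole residue. It cannot be assigned to the alkyne alone, because the pairing edge of adenine has also been disrupted.

The pathway is inferred and its rate is unknown, so any change of workup will require fresh spectra. Methyl or allyl comparators, if added, will be treated as possible mixtures because they convert only partly.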